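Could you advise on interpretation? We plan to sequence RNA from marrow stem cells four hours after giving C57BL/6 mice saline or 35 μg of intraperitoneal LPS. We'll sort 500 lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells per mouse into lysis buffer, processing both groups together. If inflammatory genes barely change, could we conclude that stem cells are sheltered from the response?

Batch effects are the usual concern, but processing the groups together covers that.

What catches my eye is that cells must qualify for analysis after the treatment. If responding removes a qualification, you preferentially collect those that responded least. In fly larval tissue, a stress reporter dwindles in cells well into death, probably through the dying process, leaving the impression that only survivors respond.

Your equivalent is CD201. A quiet profile could describe just the cells that retained it, so it wouldn't establish shelter.

CD201 transcript and surface protein both fall markedly within four hours of LPS, while conventional stem cell counts hold at your dose and strain. Sort live, single lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells from both groups. Keep the CD201 antibody in the tube, but report its intensity and positive fraction separately, without letting it decide which cells you collect.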